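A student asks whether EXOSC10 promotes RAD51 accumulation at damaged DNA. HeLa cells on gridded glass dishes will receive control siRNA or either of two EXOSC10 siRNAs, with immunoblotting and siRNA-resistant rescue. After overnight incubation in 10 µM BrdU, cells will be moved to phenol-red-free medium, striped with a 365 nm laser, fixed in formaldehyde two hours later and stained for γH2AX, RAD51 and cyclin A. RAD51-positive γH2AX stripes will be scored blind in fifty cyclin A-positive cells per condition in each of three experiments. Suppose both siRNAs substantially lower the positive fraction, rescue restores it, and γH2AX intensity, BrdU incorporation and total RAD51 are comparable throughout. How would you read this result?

If EXOSC10 had no bearing on RAD51 accumulation, what else could give us this pattern? The obvious candidate is the cell cycle. RAD51 loads mainly in S and G2, so a knockdown that held cells in G1 would lower the positive fraction without affecting repair itself. But we score only cyclin A-positive cells, and comparable BrdU incorporation argues against a major loss of proliferation. A shift within S and G2 remains possible, though it is unlikely to explain a substantial drop.

Next, we might have delivered less damage to the depleted cells. BrdU sensitises DNA to 365 nm light, so poorer uptake would mean fewer breaks. Here both incorporation and γH2AX intensity are comparable, and we look for RAD51 only where a γH2AX stripe confirms a hit. Even if γH2AX were near saturation, matched BrdU gives us separate reassurance about the dose.

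We could also be seeing an off-target effect, a real concern because RAD51 expression is easily lowered by unintended siRNA targeting. Two siRNAs, rescue and unchanged total RAD51 together make that improbable.

What remains concerns the scope of the claim. A single two-hour sample cannot separate reduced loading from delayed loading, and laser stripes contain a dense mixture of lesions. EXOSC10 also processes many RNAs, so it could act through resection, RNA clearance at breaks or the expression of another repair factor. Each of these would still be a way of promoting RAD51 accumulation, which is all the student has asked.

I would read the result as good evidence that EXOSC10 promotes RAD51 accumulation at laser-damaged DNA in S and G2 HeLa cells at two hours, whether directly or indirectly. The risk that an artefact explains it looks low, and I'm fairly confident we can accept that reading with no change to the experiment.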